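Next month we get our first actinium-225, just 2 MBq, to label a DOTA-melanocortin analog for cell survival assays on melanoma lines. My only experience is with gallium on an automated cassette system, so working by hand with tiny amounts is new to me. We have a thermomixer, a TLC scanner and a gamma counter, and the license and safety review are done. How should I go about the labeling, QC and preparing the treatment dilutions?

I'd label in batches of about 200 to 500 kBq, after rehearsing the transfers with gallium, since small amounts are easily lost on surfaces.

1. Dissolve the actinium, if dry, in 20 to 50 µL of metal-free 0.04 M HCl. Use filter tips and low-binding screw-cap tubes.
2. Start at 50 kBq per nmol of peptide in 100 µL of 0.2 M acetate, pH 5.5 to 6, with 20 mM ascorbate. Heat at 90 °C for 30 minutes, cool and spin down before opening.
3. Run iTLC-SG in 50 mM citrate, pH 5, alongside a free actinium control, which moves with the front.
4. Your instruments mainly see the daughters, so wait an hour and count the cut strip in the francium-221 window at 218 keV. Scan a duplicate the next morning.
5. Aim for over 95%, then add DTPA to about 50 µM. If it's low, check pH, add peptide and reheat, or purify on C18.
6. Dilute that day in medium containing serum or 0.1% BSA, starting with half-log steps from 0.01 to 30 kBq/mL. Count an aliquot of each at equilibrium to get the real concentration.

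Include untreated, cold peptide, receptor-blocked and actinium-DTPA controls. A reasonable first exposure is four hours, followed by washing and 7 to 14 days of colony growth. Even 1 kBq/mL is 20 nM peptide here, so receptors may saturate. If blocking barely protects, try higher molar activity.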